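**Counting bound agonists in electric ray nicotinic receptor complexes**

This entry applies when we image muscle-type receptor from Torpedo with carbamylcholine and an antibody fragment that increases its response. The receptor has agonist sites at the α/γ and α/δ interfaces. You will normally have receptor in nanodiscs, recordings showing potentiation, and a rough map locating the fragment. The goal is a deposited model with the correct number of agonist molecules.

1. **Add carbamylcholine before the fragment, and log both incubations.** This choice matters most. A potentiator stabilizes the agonist-bound conformation and may close an unfilled pocket if it gets there first. A normally saturating dose then cannot be trusted to fill both sites. For mechanistic work, also make a matched fragment-first batch.

2. **Write down a prediction for each site.** List every subunit the fragment touches, including glancing contacts. Each α subunit carries the loop C lid of one pocket. If the fragment touches only the α serving α/γ, that site may be closed but empty in the fragment-first batch, while α/δ fills. A remote footprint still counts, because tilting a subunit can move its lid.

3. **Judge both sites within one map.** Refine in C1 so that different sites are not averaged. Set the threshold to show strong agonist at the uncontacted site, and keep it for the contacted one. Check that the aromatic side chains are similarly resolved, since blurring also hides ligands. Never import ligands with a template.

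4. **Record conformation separately.** Measure tilt and loop C closure against agonist-bound and antagonist-bound references, for which a silent binder is useful. An empty pocket can have the backbone of a full one.

5. **Compare the batches.** A closed site that is vacant only with fragment first supports kinetic exclusion. If both batches lack the ligand, look into competition, negative cooperativity and local resolution.

6. **Check binding and washout.** These show how fragment and agonist are coupled. Tighter fragment binding with agonist does not guarantee occupancy on the grid, and a remote potentiator need not slow current decay.

Support for exclusion is slim and comes from a different receptor, without measured entry rates, so treat step 5 as the test. It is less likely if the fragment dissociates quickly or the mixture reaches equilibrium. Report an empty site as having no detectable density, because low occupancy remains possible.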